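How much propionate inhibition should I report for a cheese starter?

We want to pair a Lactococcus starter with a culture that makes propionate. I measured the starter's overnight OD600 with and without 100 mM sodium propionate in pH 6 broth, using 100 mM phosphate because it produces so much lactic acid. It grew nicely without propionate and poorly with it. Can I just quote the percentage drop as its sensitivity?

That percentage describes propionate together with strong phosphate. Buffer can make an acid far more inhibitory while leaving the control untouched, so you could be underrating your starter.

Repeat both treatments with no added phosphate and with 10, 50 and 100 mM, using three independent cultures. Set the pH after mixing everything, then recheck it after sterilization and growth. Subtract sterile blanks and calculate OD with propionate divided by OD without it at each level. If this falls as phosphate rises, suspect an interaction and test it with a two-way ANOVA on the corrected ODs.

Your weakly buffered tubes will acidify, which can also change the ratio. Cut the sugar, read earlier or use automatic titration. Then quote the result from the lowest buffer level that stays within 0.2–0.3 pH units, provided nearby levels agree. If they do not, give them all, with final pH.

Avoid balancing sodium with extra salt, since that might add to the inhibition. Evidence across species is lacking, so this repeat is how you learn whether Lactococcus is affected.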